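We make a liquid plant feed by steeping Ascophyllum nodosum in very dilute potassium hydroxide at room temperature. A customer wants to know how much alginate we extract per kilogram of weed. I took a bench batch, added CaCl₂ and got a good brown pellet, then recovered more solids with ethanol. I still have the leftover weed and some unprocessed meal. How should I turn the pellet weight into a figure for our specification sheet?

The very dilute alkali is what catches my eye. A steep that gentle can release fucoidan while leaving most alginate behind, probably bound to calcium in the cell walls. Calcium chloride is not selective, so you can get a convincing pellet that is mostly other material, with more fucose than mannuronic acid. Its weight could overstate alginate several times over, perhaps tenfold or more. The evidence for that scale is thin and may not carry over to Ascophyllum, so establish your own figure as follows.

1. Wash both precipitates. Record their dry masses and those of the starting meal and leftover weed.
2. Hydrolyse some of all four in 72% sulfuric acid at 30 °C for one hour, then in 4% at 121 °C for one hour. Take a known alginate through the same treatment to find uronic acid recovery.
3. Measure the sugars by anion-exchange chromatography. This step decides your answer. Mannuronic and guluronic acids indicate alginate, fucose indicates fucoidan, and glucose indicates laminarin, plus cellulose in the weed itself. Determine ash as well, because low fucose does not prove purity.
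4. Correct both uronic acid mass fractions for recovery, add them, and multiply by 0.907 to obtain the fraction that is alginate polymer.
5. Calculate grams of alginate per kilogram as 1,000 × precipitate mass × alginate fraction ÷ dry meal mass, with both masses in grams. Do this separately for the ethanol solids, since alginate can slip past the calcium step. State whether the meal was raw or pretreated.
6. For each sugar, calculate the amount released as meal mass × its fraction in the meal − leftover mass × its fraction in the leftovers. If the precipitates together exceed this, recheck the measurements.

If the sheet must go out first, list "CaCl₂-precipitated solids, alginate content undetermined", and give no alginic acid equivalent.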